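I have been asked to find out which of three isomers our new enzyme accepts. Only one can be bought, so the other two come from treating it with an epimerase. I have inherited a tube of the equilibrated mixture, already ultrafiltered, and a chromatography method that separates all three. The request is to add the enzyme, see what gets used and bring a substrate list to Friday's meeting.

What would three shrinking peaks tell me? If a little epimerase got through the membrane, it would keep refilling whichever isomer was consumed, and one substrate would look like three. So I first need to spike the filtrate with fresh starting isomer and follow it for a whole assay period, since an undisturbed equilibrium would hide any activity. If the ratio drifts back, I will clean up differently and retest. Then I will identify products from early samples and try the bought isomer alone. An isomer makes my list only if it gives product with interconversion ruled out.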